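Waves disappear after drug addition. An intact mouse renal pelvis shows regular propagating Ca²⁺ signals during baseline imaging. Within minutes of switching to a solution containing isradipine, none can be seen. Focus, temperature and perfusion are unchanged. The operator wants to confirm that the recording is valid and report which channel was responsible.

**Likely cause.** Isradipine can abolish detectable waves at 1 µM, but it inhibits T-type as well as L-type channels. Simply substituting nicardipine will not resolve this. At that concentration it may leave frequency and propagation unaffected, possibly because Cav1.3 is incompletely blocked.

**Action.**

1. Set up separate groups for both dihydropyridines and for TTA-A2, which selectively blocks T-type channels. Include vehicle for the same duration to reveal rundown.
2. Begin at 1 nM and increase tenfold up to 10 µM. Equilibrate for ten minutes per dose, then acquire for five.
3. Quantify frequency and amplitude proximally and distally. On space-time maps, score all waves as 100 × distance / that recording's longest distance, then average within animals.
4. Inspect wall movement before declaring arrest.

**Reporting.** L-type dependence is supported when submicromolar doses of both dihydropyridines suppress waves. Where nicardipine fails, use the description "isradipine-sensitive waves". Slowing or shortening under TTA-A2 suggests that T-type channels participate, but leaves isradipine's site of action unresolved. The proposed causes have not been tested directly, so verify any subtype claim genetically.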